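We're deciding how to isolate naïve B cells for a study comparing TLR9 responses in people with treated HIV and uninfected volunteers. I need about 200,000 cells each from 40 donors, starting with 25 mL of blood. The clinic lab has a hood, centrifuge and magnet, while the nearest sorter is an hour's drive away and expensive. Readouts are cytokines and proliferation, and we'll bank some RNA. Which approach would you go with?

I'd use magnetic negative selection at the clinic. It leaves the cells untouched and avoids transport and sorting stress. From 25 mL, expect roughly 25 to 50 million PBMCs and 0.5 to 2 million recovered naïve B cells, though lymphopenic donors may give less.

- Collect into heparin and prepare PBMCs within a consistent window, ideally four hours, processing both groups side by side.
- Use a human naïve B cell kit from STEMCELL or Miltenyi, whichever matches your magnet.
- Stain a little of every preparation for viability, CD19, IgD, CD27, CD21, CD10, CD3, CD14 and CD123, then fix it for later analysis. Aim for at least 90 to 95% naïve cells.
- Lyse 50,000 cells immediately in RLT or similar for RNA, and store at −80°C or on dry ice.
- Label the rest with CellTrace Violet and plate about 30,000 per round-bottom well, in duplicate, with and without CpG ODN 2006. Start around 2.5 µg/mL, sample supernatant at 48 hours and read proliferation on day five.

The main catch is that CD27-negative atypical and transitional B cells can remain expanded in treated HIV and may pass through the kit, mimicking a difference in TLR9 responsiveness. CD21 and CD10 let you measure that and account for it. Also watch for residual plasmacytoid dendritic cells, since their interferon amplifies B cell responses to CpG.

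Some memory cells also stain as naïve. How many is uncertain, often few, but it may vary with disease, so sequence the B cell receptors from some of your banked RNA. Naïve cells should be essentially unmutated. If one group has more clearly mutated clones, account for that before calling a TLR9 difference intrinsic.

Pilot three or four donors per group first. Naïve cells respond modestly to CpG alone, so check that your cytokines are detectable, and use spare cells for CpG plus anti-IgM F(ab')2 and a CD40L plus IL-21 positive control.

If non-B cells are the problem, add a second magnetic round. Sorting becomes worth the drive if the pilot shows substantially different B cell subsets between groups, or if RNA from strictly naïve cells becomes your main endpoint. In that case, freeze PBMCs and sort all donors in balanced batches to keep the cost down.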